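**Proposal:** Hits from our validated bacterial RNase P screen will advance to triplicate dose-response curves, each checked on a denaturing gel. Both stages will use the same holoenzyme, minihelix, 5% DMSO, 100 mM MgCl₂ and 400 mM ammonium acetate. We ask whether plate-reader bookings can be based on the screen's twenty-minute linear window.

**Review:** Fluorescent false hits would be the common objection, but the gels answer it. I also considered the solvent being carried forward, since a supporting ingredient in vast excess can obstruct the chemistry. Concentrated ascorbate, for example, can disable the dye aggregates it should supply with electrons, probably by displacing their counterions. With a pre-tRNA mimic in lower magnesium and salt, RNase P tolerates only about 2% DMSO, so 5% would slow cleavage, upset the timetable and make PEG 200 worth considering.

That sensitivity depends on a change of conditions which this proposal never makes. It retains the minihelix and the high magnesium and salt, where tolerance can reach 30% and the screen is already validated. Keep the DMSO stocks, and book twenty minutes per plate plus handling time.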